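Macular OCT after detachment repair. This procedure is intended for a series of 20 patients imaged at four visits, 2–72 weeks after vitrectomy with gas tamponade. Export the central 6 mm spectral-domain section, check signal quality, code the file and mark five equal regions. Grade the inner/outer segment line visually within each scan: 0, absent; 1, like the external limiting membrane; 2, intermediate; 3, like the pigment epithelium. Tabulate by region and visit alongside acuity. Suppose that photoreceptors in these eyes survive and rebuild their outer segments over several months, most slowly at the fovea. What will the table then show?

The line you are grading becomes reflective as photoreceptor structure and alignment recover, so it should follow the rebuilding you describe. Visual grading does leave room for readers to disagree, particularly between adjacent scores. However, your scale is anchored to two structures in the same scan, which largely cancels changes in overall brightness, and coding hides the visit. To create or erase the trend, a reader would have to confuse an absent or faint line with a bright one systematically. Occasional one-grade disagreements will blur small regional differences but should not remove the overall pattern.

Residual gas may prevent imaging at two weeks, and persistent subretinal fluid can tilt or disturb the outer retina and dim the line. Both are recognisable during imaging. Provided you record an obscured region as ungradable instead of zero and note any fluid, they should mainly cost you some early observations. The normal line can also be slightly dimmer at the foveal centre, but that is small beside a change from absent to clearly visible. It means only that a final central score of 2 need not indicate damage.

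Your table should show scores rising over successive visits. Previously detached regions will start mostly at 0 or 1 and move towards 2 or 3 over months, with the outer regions recovering first and the foveal region lagging before narrowing the gap by the late visits. Any region that stayed attached should score high throughout. Acuity should broadly improve alongside the foveal grade, although cataract after vitrectomy may hold it back in some phakic eyes.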